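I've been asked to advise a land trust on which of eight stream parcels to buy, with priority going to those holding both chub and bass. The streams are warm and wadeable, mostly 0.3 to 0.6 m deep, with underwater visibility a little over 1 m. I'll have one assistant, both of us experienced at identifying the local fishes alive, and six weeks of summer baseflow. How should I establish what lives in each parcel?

Misidentification is the usual objection to a quick inventory, but we both know these fishes well. What bothers me is that I'm choosing between methods in conditions that visibly handicap one of them. It's easy to retreat to the other without asking whether it suffers too, or has a larger weakness of its own. Watching needs a line of sight, whereas catching needs the animal to stay within reach, and fast swimmers probably don't oblige.

Here the slightly milky water would push me towards a seine. Its errors would all run towards false absence, and needing two species gives me two chances to reject a good parcel. The trust could pass over its best land.

I couldn't have deduced which method wins, but for chub and bass it is usually snorkeling, even at about 1 m visibility, and often by two to three times over a 3 m seine. Poor clarity costs the net detections too. Extra depth, to about 0.4 m, rewards only the observer in the water.

So I'll measure horizontal visibility on arrival and snorkel whenever it exceeds 1 m, keeping capture gear for anything murkier. We'll take a lane each and move upstream through 100 to 200 m at 2 m per minute, walking and scanning wherever a mask won't submerge. Every parcel gets at least two daylight visits, with more where a miss remains likely.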